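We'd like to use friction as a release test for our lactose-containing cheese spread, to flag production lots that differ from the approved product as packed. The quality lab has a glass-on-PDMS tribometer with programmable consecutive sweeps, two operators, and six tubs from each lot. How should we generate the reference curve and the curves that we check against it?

Your instrument can go over the same portion again and again, and it handles that portion roughly each time. With any such test, it is tempting to wait until the numbers steady. Yet they may steady because the original structure has gone, and with it the evidence of how samples differed.

Lactose-containing spreads are among those whose friction peak falls on repeated sliding, probably because the emulsion breaks and coats the surfaces with fat. A reference made from settled sweeps would sit too low. Since the fall varies with formulation, I also suspect that a wrongly dosed lot could settle inside your limits and pass.

Define both the reference and each lot's curve as the mean first sweep of fresh aliquots, one per tub. Have both operators use identical handling and resting times, and forbid running-in with product loaded. Record three ascending sweeps, averaging each sweep number on its own. Set release limits from the first-sweep variation among several good lots. Then track (μ₁ − μ₃)/μ₁, the fractional loss of peak friction by sweep three, as a separate check on each lot's stability under shear.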